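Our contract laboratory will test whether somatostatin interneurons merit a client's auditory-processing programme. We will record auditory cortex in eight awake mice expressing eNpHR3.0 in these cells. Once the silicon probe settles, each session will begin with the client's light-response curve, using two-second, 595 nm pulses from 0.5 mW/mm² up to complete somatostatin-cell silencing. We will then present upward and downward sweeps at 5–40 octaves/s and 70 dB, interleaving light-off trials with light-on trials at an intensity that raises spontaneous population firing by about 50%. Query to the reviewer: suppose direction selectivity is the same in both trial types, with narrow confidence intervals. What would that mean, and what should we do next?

The recorded quantity is the difference in selectivity between light-on and light-off trials, in cortex that has already undergone the light-response curve. The desired quantity is the contribution of somatostatin cells to selectivity in normal cortex. Equating them requires an effective manipulation and a normal baseline.

Outright opsin failure is unlikely, since the curve establishes silencing and the test light raises population firing. However, a 50% rise does not specify how much somatostatin activity remains during a 70 dB sweep, so the result applies only to that dose. Noise is excluded by the narrow intervals, and interleaving controls slow drift. Heating or visible light would have to cancel a true effect almost exactly, which is improbable.

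The baseline is less secure. Every session first drives the cortex to complete somatostatin-cell silencing with two-second pulses. Disinhibition of that strength in an awake animal can provoke runaway or epileptiform activity, and may leave synapses and tuning altered after the light ends, although results on such lasting effects differ between labs. If this weakens the somatostatin-dependent part of selectivity, both trial types inherit the loss and can agree very precisely. Interleaving cannot reveal a change that precedes all the trials, and recovery of spontaneous firing would not prove recovery of tuning.

No sweeps are recorded before the curve, even in the first session, so these data cannot separate a true null from an altered preparation. Further sessions in the same mice would carry the same history. The remedy is a change of order, which still delivers the client's curve.

The null would show only that this suppression leaves selectivity unchanged after earlier complete silencing, and would not justify rejecting the programme. Lasting disruption from calibration is a credible but unproven risk. Run the comparison in previously unilluminated mice, recording baseline sweeps before any light. Titrate only up to the 50% rise, postponing the full curve until each animal's final sweeps are finished.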